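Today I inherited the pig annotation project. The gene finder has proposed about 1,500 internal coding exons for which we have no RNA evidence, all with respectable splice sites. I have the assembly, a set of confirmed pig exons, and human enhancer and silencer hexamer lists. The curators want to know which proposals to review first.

Counting motifs within each proposal would reward favorable neighborhoods, when what distinguishes a real exon is standing out from its own introns. For each list, I'll calculate (De − Di) / max(De, Di), using zero if both vanish. De is the fraction of bases covered in the exon, less 3 at each end. Di is that fraction across two 100-base flanks, skipping 20 bases upstream and 6 downstream. Proposals with negative silencer and positive enhancer values go first. The support for this is human, so I'll check it on confirmed pig exons and pseudo-exons.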